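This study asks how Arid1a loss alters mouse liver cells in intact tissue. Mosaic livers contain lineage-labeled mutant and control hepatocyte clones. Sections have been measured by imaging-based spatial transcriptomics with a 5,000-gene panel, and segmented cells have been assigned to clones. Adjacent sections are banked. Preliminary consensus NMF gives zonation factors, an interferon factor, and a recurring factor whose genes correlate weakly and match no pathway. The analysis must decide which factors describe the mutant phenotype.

We will test whether the unnamed factor marks cells that differ from one another. Whatever instrument supplies the counts, NMF can pool scattered derepression into one factor. Removing it would then hide heterogeneity, while naming a hepatocyte state would imply false uniformity.

We will first fit both genotypes jointly, scale each cell's usages to total one, and check for higher mutant usage and a separate baseline factor.

For every factor, we will select the 20 leading genes and the highest 5% of cells with nonzero usage. Median pairwise Pearson correlations between cells and between genes will come from 200 samples of at most 100 cells, with interferon as the benchmark. Gene correlations will be repeated across equally sampled usage bins to see whether incoherence persists at the top.

For clones containing 20 or more cells, dispersion will be the median distance to their centroid in 30 principal components. We will relate it to median usage by Spearman correlation.

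The primary test will use 30 shuffled matrices containing 1,500 variable genes plus the candidate's top 50, each permuted independently across cells. After refitting at unchanged rank, we will calculate every null factor's cell similarity and correlation with the real dispersions. P will equal (1 + null values at least as extreme)/(1 + null factors). Variability predicts similarity below the null and dispersion correlation above it.

Because shuffling leaves detection artifacts possible, associations must survive matching on transcripts per cell and hold among mutant clones alone. For independent support, we will seek clone-matched single-cell ATAC data from banked tissue and correlate each factor's usage with median entropy across cells at well-detected regulatory peaks. Replication between animals will rest on these behaviors, even if the genes change.

Agreement will earn the label "signature-poor axis of transcriptional variability." A factor following quality will be called technical, and mixed evidence will remain unresolved. Support so far comes from pancreatic cancer lines, and we will make no claim that variability causes adaptation.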